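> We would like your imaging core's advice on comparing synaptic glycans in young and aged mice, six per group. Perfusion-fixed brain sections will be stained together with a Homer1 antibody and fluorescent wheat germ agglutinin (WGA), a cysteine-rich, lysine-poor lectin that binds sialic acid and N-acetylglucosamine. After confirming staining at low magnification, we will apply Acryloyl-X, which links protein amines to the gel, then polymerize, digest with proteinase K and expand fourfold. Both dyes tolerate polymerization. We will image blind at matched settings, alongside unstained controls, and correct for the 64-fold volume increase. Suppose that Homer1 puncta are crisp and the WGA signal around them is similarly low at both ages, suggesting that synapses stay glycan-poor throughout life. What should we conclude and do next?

The value you will compare is dye fluorescence around each Homer1 punctum after expansion. For that to represent glycan, WGA must bind, and its dye must then stay in place through digestion and swelling. Your low-magnification check establishes binding before those steps, but says nothing about retention.

Dilution could make the signal faint, although you correct for that and your unstained controls define background. Dye destruction during polymerization is excluded by what you tell us. Crisp Homer1 argues against general failure of the gel or poor antibody access, but it only shows that the antibody's label survived.

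That distinction matters because Acryloyl-X anchors through amines. Antibodies have many lysines, so dye-bearing fragments often remain attached after proteinase K. WGA has few, and if its dye was attached by the usual amine chemistry, some are already occupied. Its cysteines offer no substitute for this reagent. Its disulfides might help it resist digestion, but an intact, unanchored lectin can still wash away, since the glycans holding it mostly lack free amines and their carrier proteins are being cut up.

Both ages could therefore fall to the same floor whatever their original glycan content. Multiplying by 64 cannot restore lost dye, and blinding and six mice per group would simply make the artefact reproducible. We think this is a substantial risk, though labs report mixed results on WGA retention with amine anchoring, and your result does not prove that it happened.

You should not yet conclude that synapses are glycan-poor or that age has no effect. Take adjacent spare sections and compare your present stain with biotinylated WGA followed by fluorescent streptavidin, applied before Acryloyl-X so that the dye sits on a protein that anchors well. Image the same neuropil regions before gelation and after expansion, comparing background-subtracted fluorescence summed over the same tissue volume, with Homer1 as the retention benchmark.

If direct WGA disappears while the streptavidin signal persists, repeat the age comparison with streptavidin. Only if the label is demonstrably retained and synapses remain dim would we accept low WGA-accessible glycan at these two ages.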